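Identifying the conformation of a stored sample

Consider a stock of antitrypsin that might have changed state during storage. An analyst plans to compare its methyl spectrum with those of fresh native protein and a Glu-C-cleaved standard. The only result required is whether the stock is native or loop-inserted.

A Glu-C standard misleads when fine differences from polymer are given structural meaning, since its cleavage position shifts some peaks near the base of sheet A. Such work calls for chymotrypsin. This analyst, however, needs only to distinguish two states. Loop insertion causes large changes throughout the spectrum, and a small local mismatch cannot conceal them. The analyst should therefore keep the Glu-C standard, run all three samples with buffer and temperature held constant, and classify the stock by the overall pattern that it follows.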